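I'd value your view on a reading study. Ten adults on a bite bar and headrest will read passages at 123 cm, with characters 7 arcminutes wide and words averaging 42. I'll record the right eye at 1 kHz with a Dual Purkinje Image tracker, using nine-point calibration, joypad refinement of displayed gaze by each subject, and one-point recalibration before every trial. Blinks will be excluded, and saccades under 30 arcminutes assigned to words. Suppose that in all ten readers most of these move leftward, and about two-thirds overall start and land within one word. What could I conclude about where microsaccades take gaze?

My first concern is whether absolute gaze is known well enough to assign such small movements to words. Ordinary calibration can leave errors comparable to a microsaccade, but the bite bar, subjective refinement and recalibration before each trial should reduce them to roughly a few arcminutes. That is enough to blur individual 7-arcminute characters, but small against a 42-arcminute word. An offset would misassign some endpoints near boundaries, in both directions, and would not turn a leftward movement into a rightward one. I don't see it overturning either finding.

I also wonder about lens wobble, since this tracker records a backward swing at the end of saccades, which could look leftward after a forward reading movement. To create the bias, those swings would have to be counted routinely as separate events. They follow the parent saccade immediately and are easily recognised at 1 kHz, so ordinary merging of closely spaced events deals with them.

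Then I ask how much the two-thirds figure says about targeting. As a rough illustration, a 15-arcminute movement starting at a random point in a 42-arcminute word stays inside it about 64% of the time. The proportion is thus a valid description, but geometry alone could produce something similar, so I wouldn't infer that the eye deliberately respects word boundaries.

I would conclude that, in these readers and with this text, microsaccades mostly take gaze backward, against the reading direction for a left-to-right script, and usually shift it within the word already fixated. About a third cross a word boundary or involve a space. The direction and word-level description are well supported, while exact letter assignments are less secure. Whether the movements correct landing errors or help word recognition remains a separate question.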